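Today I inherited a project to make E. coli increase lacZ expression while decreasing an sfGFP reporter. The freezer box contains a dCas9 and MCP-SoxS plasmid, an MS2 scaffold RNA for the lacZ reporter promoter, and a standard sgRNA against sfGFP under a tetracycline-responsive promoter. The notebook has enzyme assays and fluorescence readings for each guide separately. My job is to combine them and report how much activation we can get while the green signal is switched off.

A quick answer from these parts could badly understate the activation available, and I might wrongly blame the lacZ promoter. Plain sgRNA seems to capture dCas9 more effectively than scaffold RNA, so it can suppress activation whether or not it has a target.

At equilibrium, the fraction of dCas9 carrying my activator is roughly Ka·A/(1 + Ka·A + Kr·R). A and R are the free activating and repressing guide concentrations, and Ka and Kr are their affinities. If Kr is much larger than Ka, even slight sgRNA expression matters.

My first and most important step is therefore to put both spacers on one scaffold, b2 with a single 3′ MS2 hairpin. Shortening the sgRNA spacer or adding dCas9 would probably help only partly, and too much dCas9 is toxic.

Next I will check positions. The activator belongs about 81 bases upstream of the lacZ transcription start. The repressor belongs downstream of the sfGFP promoter, where it should block transcription even with SoxS attached.

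Both guides will now bind MCP-SoxS, so I must supply enough for two. Modelling suggests that more also raises background, which I will watch. I will keep guide expression moderate and leak low, because matched guides can still saturate dCas9.

Then I will assay both reporters with neither guide, each alone and both induced, confirming that my sfGFP site really gives repression. I will repeat the set with a repressing guide that has nowhere to bind. Inducing it should leave lacZ activity unchanged. If activity drops, I will turn that guide down and recheck repression. Weak activation seen only with the repression site present, even without induction, would point to leak.

The affinity gap has not been measured, and some laboratories get mixed scaffolds to work. I will report the activation figure once these controls support it in our strain.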